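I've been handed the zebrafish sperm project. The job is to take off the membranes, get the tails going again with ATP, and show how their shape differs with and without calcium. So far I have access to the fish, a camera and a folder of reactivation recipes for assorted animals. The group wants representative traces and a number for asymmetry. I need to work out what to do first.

My instinct is to get a fast beat in EGTA and then add calcium, but that optimizes the wrong thing. More ATP means quicker tails and fewer of them moving, particularly at pCa 4, where 150–200 µM may leave none. I could easily mistake that for arrest by calcium alone. Any millimolar recipes in the folder carry the same risk.

So I'll begin at 50 µM ATP, with 50 µM ADP to keep frequencies more uniform. Leaving ADP fixed, I'll also try 100, 150 and 200 µM ATP, each with 0.1 mM CaCl₂ or 0.1 mM EGTA. The ceiling isn't firmly known, so I want to see it in my buffer. Fraction beating and frequency get separate columns. Whichever level keeps the most cells going steadily in calcium is the one I'll use everywhere.

After that I can film head-stuck sperm at about 100 frames per second and trace at least five frames through a cycle. Fitting pooled tangent angles against arc length, θ(s) = κs + b, gives me |κ| for asymmetry. I'll check the residuals for skew and show the fraction beating beside the traces.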